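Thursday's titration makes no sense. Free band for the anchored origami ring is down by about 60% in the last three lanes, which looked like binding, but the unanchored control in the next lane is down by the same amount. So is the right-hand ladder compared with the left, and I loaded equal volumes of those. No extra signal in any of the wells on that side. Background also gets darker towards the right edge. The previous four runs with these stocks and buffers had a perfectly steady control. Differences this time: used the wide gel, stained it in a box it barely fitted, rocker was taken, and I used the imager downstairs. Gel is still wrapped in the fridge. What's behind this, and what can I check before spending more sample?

This is almost certainly uneven staining or uneven illumination. The ladder can't be binding vesicles, so its drop points to detection, and the control fell equally. My bet is the staining, because a wide gel in a tight, unrocked box gets patchy access to dye. The unfamiliar imager is a close second.

You can separate them with the gel you have, ideally today, before the bands diffuse:

1. Image it downstairs in the same position, then rotate it 180° and repeat with identical settings. If the same lanes stay weak, the problem is in the gel. If the weakness stays on the right of the image, it's the imager.
2. If it follows the gel, restain in a roomy box with enough fresh stain to float it, rocking for 30 to 45 minutes in the dark. Rinse and image again.
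3. If it's the imager, use your usual one, or centre the gel and apply flat-field correction.

Once the two ladders agree, requantify with local background subtraction for each lane. Don't count the 60% drop as binding unless the anchored ring still falls relative to the control.

If the ladders won't even out, normalising to the neighbouring control gives a rough reading, but I'd rerun before fitting a Kd. Put a control at each end next time, so any gradient is obvious.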